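When you screen sugars to adjust antibody glycosylation in fed-batch CHO cultures, galactose and L-fucose can look almost inactive as boluses on top of full glucose, yet work when they replace a substantial share of the glucose feed. At high replacement in deep-well plates, galactose raises galactosylation and fucose lowers complex afucosylation, each by about a quarter relative to control. A bolus-only screen therefore risks discarding useful sugars. The contrast rests on one cell line, without a side-by-side comparison, and results differ between labs, so check it in your own line.

The cause is unknown. A bolus may leave the sugar too scarce relative to glucose, or replacement may simply deliver more sugar, earlier and more often.

To dose by replacement, let S be the glucose normally given per feed and f the fraction replaced. Give f × S of test sugar and (1 − f) × S of glucose at each sugar feed, stating whether you use mass or moles. Starting on day 4 or day 7 works in 14-day cultures. Test twofold steps down from 83.3% galactose or 66.6% fucose, which are effective levels rather than optima. Watch viability, osmolality and residual glucose, and try a lower fraction if glucose runs out.

Measure titer alongside glycans, because high fucose costs product, about a fifth in bioreactors. In plates, 33.3% fucose preserves titer but gives about half the shift of 66.6%, which reduces titer. More is not always better: in related lines in bioreactors, the shift is estimated to peak at mid-range fucose. Fucose also lowers high-mannose glycans, so calculate complex afucosylation as total afucosylated minus high-mannose glycans before normalizing to controls.

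To check the regimen, compare glucose alone, your usual bolus and replacement in one replicated run. To learn whether lowering glucose matters, include the replacement dose and schedule on top of full glucose.

Not every sugar needs replacement. In plates, lactose raises galactosylation about equally either way. Galactose and fucose replacement also works in related CHO lines in pH-controlled bioreactors, but its advantage over boluses isn't established there, in other media or in unrelated lines. Effect sizes vary between lines, so confirm hits in bioreactors with your production line.

If a galactose or fucose bolus works, keep it. If it fails, retest by replacement before dropping the sugar. If replacement works, use the lowest fraction that gives a useful shift at acceptable titer. If no regimen works, record the sugar as inactive under those conditions.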